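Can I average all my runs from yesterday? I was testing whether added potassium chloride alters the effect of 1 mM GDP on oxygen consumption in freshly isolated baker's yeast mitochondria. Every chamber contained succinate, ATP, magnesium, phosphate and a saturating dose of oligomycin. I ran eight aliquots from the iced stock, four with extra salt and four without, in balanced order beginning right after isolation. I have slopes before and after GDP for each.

Yes, use all eight. The first GDP trace from fresh yeast mitochondria needs separate handling when GDP drives phosphorylating respiration through ADP made by nucleoside diphosphate kinase, because that stimulation can be much larger the first time. Your chambers all contained oligomycin, which blocks ATP synthase, so that route was closed. Under these conditions GDP may instead lower respiration by roughly 10–15%.

Subtract each run's baseline from its rate after GDP, then compare the two group means and report their scatter. Your balanced order is the usual protection against slow aging.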